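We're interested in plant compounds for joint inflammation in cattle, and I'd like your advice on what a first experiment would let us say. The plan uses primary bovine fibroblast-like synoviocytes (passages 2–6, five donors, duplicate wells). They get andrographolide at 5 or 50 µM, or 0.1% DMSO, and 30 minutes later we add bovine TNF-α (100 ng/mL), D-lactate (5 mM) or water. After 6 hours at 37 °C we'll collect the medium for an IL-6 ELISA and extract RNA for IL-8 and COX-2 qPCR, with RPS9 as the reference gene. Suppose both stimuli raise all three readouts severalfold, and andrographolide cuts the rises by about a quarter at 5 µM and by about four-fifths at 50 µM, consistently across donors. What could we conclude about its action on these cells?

The main thing I would ask is whether treated wells differ from vehicle wells in the number of living cells, since andrographolide can cause apoptosis at tens of micromolar. The ELISA has no correction for cell number, so cell loss would lower IL-6. To explain your result, though, most cells would have to be lost or disabled early in a 6.5-hour exposure, whereas substantial apoptosis usually takes a day or more. Also, IL-8 and COX-2 are measured relative to RPS9, so simple cell loss largely cancels. Their matching fall means less inflammatory message in the remaining cells, and the effect already appears at 5 µM. Killing is an unlikely explanation.

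That cancellation would be less complete if 50 µM slowed transcription generally, because RPS9 message is long-lived and induced transcripts need fresh synthesis. Producing a four-fifths reduction this way would take a drastic shutdown, while andrographolide's known inhibition of NF-κB signalling readily explains it at these concentrations. Some broader stress at the top dose is possible, but it mainly limits claims about selectivity. Steady RNA yields and raw RPS9 Cq values, with a viability reading in parallel wells, would document cell condition cheaply. With DMSO at 0.1% throughout, the solvent cancels too.

You could conclude that andrographolide pretreatment suppresses the inflammatory response of bovine synoviocytes to both TNF-α and D-lactate in a concentration-dependent way, modestly at 5 µM and strongly at 50 µM, reducing IL-6 release and IL-8 and COX-2 expression. Inhibition of both responses suggests action on a shared downstream step, with NF-κB a good candidate, although this experiment doesn't identify the target. Whether it reverses established inflammation, is tolerated for longer, or reaches these concentrations in a cow's joint would be questions for later work.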